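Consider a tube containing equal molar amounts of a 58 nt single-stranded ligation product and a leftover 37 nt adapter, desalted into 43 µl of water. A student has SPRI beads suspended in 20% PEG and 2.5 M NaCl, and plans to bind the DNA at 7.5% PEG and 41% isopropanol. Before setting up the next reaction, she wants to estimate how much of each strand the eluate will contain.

She should expect about four-fifths of the product but only a tenth of the adapter. Assuming that so much alcohol binds both reasonably well overestimates adapter recovery severalfold, because binding depends steeply on length. Half recovery requires about 39% isopropanol at 58 nt, but 48% at 37 nt. Her concentration lies between these midpoints and therefore separates the strands. She should add 75 µl of beads and 82 µl of isopropanol, then keep the bound fraction. Since beads and mixtures vary, she should confirm the enrichment by electrophoresis.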